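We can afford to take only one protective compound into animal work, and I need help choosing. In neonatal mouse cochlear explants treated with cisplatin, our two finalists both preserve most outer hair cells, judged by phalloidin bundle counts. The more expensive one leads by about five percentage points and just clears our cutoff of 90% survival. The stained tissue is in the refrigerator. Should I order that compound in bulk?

Hold the order until you know that those bundles have cells under them. Cisplatin can remove a hair cell's body while its bundle stays on the surface. The resulting overcount can be several points, which is as large as your lead and could put the winner below your cutoff.

First, add a myosin VIIa antibody to the stored tissue, including the untreated and cisplatin-only groups. Next, image matched lengths down through the bodies and examine the individual slices. Call a cell intact only when bundle and body connect. Log bodies without bundles separately, because they may still be living. Finally, recompute survival for each region as 100 times the group's mean intact count divided by the untreated mean.

Do not subtract a standard allowance. The usual rate is only roughly known, and your compounds may leave different proportions of remnants.

Apply the cutoff to the new values. If both pass and the gap is within experimental uncertainty, let cost and tolerability decide. Protection in animals will still need its own test.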